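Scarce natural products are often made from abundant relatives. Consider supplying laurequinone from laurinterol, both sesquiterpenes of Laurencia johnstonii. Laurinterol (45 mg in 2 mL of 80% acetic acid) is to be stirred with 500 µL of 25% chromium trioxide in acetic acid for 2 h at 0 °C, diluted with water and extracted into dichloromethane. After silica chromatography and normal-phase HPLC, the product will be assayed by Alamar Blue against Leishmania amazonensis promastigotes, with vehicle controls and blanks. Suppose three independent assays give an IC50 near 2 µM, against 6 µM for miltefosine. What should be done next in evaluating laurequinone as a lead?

The next step is to test laurequinone against intracellular amastigotes in macrophages and measure its toxicity to uninfected macrophages, with miltefosine alongside.

Roughly threefold greater potency than miltefosine justifies that effort, but promastigotes are the insect stage. A useful drug must reach amastigotes inside the host cell's vacuole while sparing the cell. Dividing the macrophage CC50 by the amastigote IC50 gives a selectivity index, for which about ten or more is a common threshold.

Might acidic chromium trioxide have produced a different compound? That would require rearrangement or further oxidation to dominate. The electron-rich bromophenol is much the most easily oxidised part of laurinterol and gives the para-quinone with loss of bromine. Two hours at 0 °C in aqueous acetic acid should largely spare the cyclopropane-bearing skeleton, and the electron-poor quinone resists further oxidation. Chromatography and HPLC remove side products, and routine NMR comparison with the natural compound confirms identity.

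If low-micromolar activity persists in amastigotes with good selectivity, laurequinone merits stability and pharmacokinetic work, followed by a mouse model of cutaneous leishmaniasis.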